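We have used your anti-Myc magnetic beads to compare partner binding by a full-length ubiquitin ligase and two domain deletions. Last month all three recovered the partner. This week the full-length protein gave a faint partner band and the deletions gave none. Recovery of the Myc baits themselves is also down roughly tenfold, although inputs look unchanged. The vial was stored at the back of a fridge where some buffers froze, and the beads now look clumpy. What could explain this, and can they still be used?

The beads have most likely frozen, which causes irreversible aggregation and loss of binding capacity. I would replace them. A tenfold drop in bait recovery is enough to explain the faint or missing partner bands, so this week's results do not show that the deleted domains are needed for binding.

1. Confirm the fault by splitting one lysate containing the full-length ligase between equal amounts of old and fresh beads. Blot input, unbound and eluted fractions for Myc. If only the fresh beads deplete and recover the bait, discard the old vial.
2. If both leave the bait unbound, remake the lysis and wash buffers, especially any that froze, and check their pH.
3. If the bait is depleted but missing from the eluate, check the washes and elute in fresh SDS sample buffer at 95 °C for five minutes.

Gentle pipetting may disperse the clumps but will not repair damaged antibody, and adding more beads tends to raise background. While waiting for replacements, you can use 1 to 2 µg of anti-Myc antibody with about 25 µl of protein G bead slurry per sample.

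Repeat all three constructs together with a no-bait control, and normalize partner signal to recovered bait. Store the new vial upright at 2 to 8 °C, away from the back wall.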